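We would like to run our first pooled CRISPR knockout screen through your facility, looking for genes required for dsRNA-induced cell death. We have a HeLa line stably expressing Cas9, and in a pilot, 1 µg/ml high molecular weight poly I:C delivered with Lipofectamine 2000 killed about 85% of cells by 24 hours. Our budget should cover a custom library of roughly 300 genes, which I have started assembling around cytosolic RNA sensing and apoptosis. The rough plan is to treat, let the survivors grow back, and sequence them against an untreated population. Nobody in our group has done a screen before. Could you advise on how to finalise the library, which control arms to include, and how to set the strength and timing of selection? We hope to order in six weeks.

I would order about 1,500 guides and screen near your current 85% kill, using the next six weeks to confirm that survivors regrow.

1. Use four guides per gene, designed with CRISPick, plus about 100 non-targeting, 150 safe-targeting and 50 essential-gene guides. Include EIF2AK2, RNASEL, OAS3, IFIH1, RIGI, MAVS, CASP8, CFLAR, BAX and BAK1, alongside TLR3, TICAM1, interferon signalling and endosomal uptake and acidification genes. The endosomal set matters in HeLa because TLR3-type signalling turns lethal once PKR depletes the caspase 8 inhibitor cFLIP. Redundant genes may not score.

2. Check Cas9 activity, transduce at an MOI of 0.3, select, and allow ten days for knockout. Run three independent transductions, keeping 1,000 cells per guide through passaging and PCR.

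3. Collect a baseline sample, then untreated, lipid-only and poly I:C arms. Lipid-only is your main comparator. An electroporated arm is worthwhile if you need to flag hits specific to lipid delivery. Even RNA placed directly in the cytoplasm can probably engage TLR3, so measure uptake in individual knockouts before dismissing endosomal genes as delivery hits.

4. Titrate again in your screening flasks, aiming for 80 to 90% death, since transfection scales unpredictably. Treat ten million cells per replicate for 24 hours, wash, and allow four to seven days of regrowth.

5. Harvest half and treat the rest again, because many first-round survivors simply escape transfection. Sequence both rounds at about 500 reads per guide and analyse with MAGeCK.

Before ordering, re-treat your pilot survivors. Similar killing means a second round should sharpen enrichment, while much less suggests existing resistance or lingering adaptation, so try a longer recovery first.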